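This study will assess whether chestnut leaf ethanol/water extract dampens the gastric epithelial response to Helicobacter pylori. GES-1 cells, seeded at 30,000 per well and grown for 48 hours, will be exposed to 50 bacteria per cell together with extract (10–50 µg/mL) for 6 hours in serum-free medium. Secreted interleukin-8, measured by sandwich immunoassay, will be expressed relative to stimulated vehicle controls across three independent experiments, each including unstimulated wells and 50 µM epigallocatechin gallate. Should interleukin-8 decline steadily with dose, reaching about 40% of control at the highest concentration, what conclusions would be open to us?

We could conclude that the extract dampens the interleukin-8 response of GES-1 cells to H. pylori in a dose-dependent manner, by about 60% at 50 µg/mL. This presumes the usual clear induction over unstimulated wells and inhibition by epigallocatechin gallate.

Dying cells can also secrete less, so toxicity deserves a moment's thought. To explain the result, the extract would have to disable more than half of the monolayer early in a six-hour exposure. That is unlikely at these doses. Even if ellagitannins made up a generous fifth of the extract, the top dose would supply only roughly 10 µM, taking a molecular mass near 1,000. Epithelial cells generally tolerate that for a few hours, even without serum, and toxicity from such polyphenols usually needs higher concentrations or a day or more. The cells are also grown identically before treatment, and six hours leaves little time for slowed proliferation to change their number. A routine look at the monolayers and a viability reading at harvest would document this, but we expect them to be intact.

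We will report each concentration as a percentage of the stimulated vehicle control, with variation across the three experiments. Half-maximal inhibition would fall within the tested range, probably toward its upper end. Since cells, bacteria and extract are present together, the finding covers action on either epithelial signalling or the bacterial stimulus, and supports anti-inflammatory activity in this infection model.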